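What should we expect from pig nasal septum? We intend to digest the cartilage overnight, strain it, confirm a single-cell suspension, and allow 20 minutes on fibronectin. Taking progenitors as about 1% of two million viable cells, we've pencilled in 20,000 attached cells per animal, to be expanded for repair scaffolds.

Clumps carrying bystanders onto the dish are the familiar concern, but you will have confirmed single cells.

The weaker link is your assumption that only the target responds to the bait. When the target is rare, even modest binding by the majority swamps it. Mature chondrocytes can bind fibronectin too, so I suspect you'll get more cells, and a less special population, than you expect.

I can't give you a pig figure. With human septum, attachment can reach half or more, and the cultured fraction can mirror unattached and unsorted cells in stem cell markers and growth, with no established matrix benefit over unsorted cells. Findings vary among groups, so treat that as a reason to measure.

For your first few animals, have four T75s available, enough for 70% attachment at 5,000 cells/cm². Count what washes off and check the implied yield by microscopy. Keep those cells and some unsorted digest, then compare all three in scaffolds at one passage. Assess matrix first, but include collagens I and II and multipotency, where the human results conflict.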